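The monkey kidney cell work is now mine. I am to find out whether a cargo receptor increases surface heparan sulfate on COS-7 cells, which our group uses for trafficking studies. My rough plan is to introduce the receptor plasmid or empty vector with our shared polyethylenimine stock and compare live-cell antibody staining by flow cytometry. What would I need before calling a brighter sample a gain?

I need a control that represents normal cells. Polyethylenimine (PEI) lowers surface heparan sulfate staining in human HEK293T cells, where a protein can beat equally treated controls just by opposing the reagent. Whether monkey cells respond that way is unsettled, so I will assume neither answer. Avoiding PEI costs little, and I will use Lipofectamine.

That gives me receptor, mock and untreated wells, plus spare samples for measuring expression. I will suspend the cells in PBS with 1% BSA, add 10E4 at 10 μg/mL for 30 minutes at 4 °C, and detect it with FITC anti-mouse IgM. I also need secondary-only tubes and at least 20,000 viable cells per sample.

Because this is a different line, I will look at mock against untreated first. My working expectation is that they will match, and a lower mock would mean that delivery itself costs signal. I will call it a gain only if the receptor cells, transfected without PEI, stain above both.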